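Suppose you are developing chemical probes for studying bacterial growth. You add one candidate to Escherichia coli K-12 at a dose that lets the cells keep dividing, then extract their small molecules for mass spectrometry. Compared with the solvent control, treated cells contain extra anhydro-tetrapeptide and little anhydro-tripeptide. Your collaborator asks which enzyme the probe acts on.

You might answer with the cytoplasmic L,D-carboxypeptidase. But rubble resembles the building it came from. Inhibit the periplasmic L,D-transpeptidases, and the wall itself has fewer tripeptides to shed.

So ask three questions. Does UDP-MurNAc-tetrapeptide pile up? That argues for failed cytoplasmic trimming. Does the isolated wall lose tripeptides and 3-3 cross-links? That argues for transpeptidases. Does treatment still shift the fragments in cells lacking the importer AmpG? Then the probe probably acts before import. Weigh the answers together, because this organism has several transpeptidases, and redundancy can blur the pattern.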